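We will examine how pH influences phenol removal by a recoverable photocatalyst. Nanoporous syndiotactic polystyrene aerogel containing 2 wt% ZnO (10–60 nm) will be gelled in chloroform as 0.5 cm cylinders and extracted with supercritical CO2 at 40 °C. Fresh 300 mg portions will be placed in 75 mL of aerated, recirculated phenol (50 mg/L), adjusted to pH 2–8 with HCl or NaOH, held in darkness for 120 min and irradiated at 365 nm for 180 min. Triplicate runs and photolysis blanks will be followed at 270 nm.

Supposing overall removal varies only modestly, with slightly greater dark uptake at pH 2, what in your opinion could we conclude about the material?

Nanoporous syndiotactic polystyrene absorbs phenol into its hydrophobic framework, while the embedded ZnO drives oxidation under UV light. Phenol has a pKa near 10 and stays essentially neutral from pH 2 to 8, so its uptake should change little.

Could acid dissolve the ZnO and create an apparent pH effect? At pH 2 there is roughly five times the acid needed to dissolve the 6 mg present, although the poorly wetted polymer should hinder access. However, losing ZnO would reduce removal under light, and freeing just 2% of the solid's mass should barely affect dark uptake. Dissolved zinc also absorbs negligibly at 270 nm. Leaching is therefore an unlikely explanation for the pattern you describe.

You could conclude that fresh aerogel removes phenol about equally well across pH 2–8 over a five-hour run, with little need for pH adjustment. The slight gain at pH 2, if it exceeds the scatter among triplicates, reflects sorption. Report the dark and irradiated stages separately, alongside the photolysis blanks, to show how much each contributes.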